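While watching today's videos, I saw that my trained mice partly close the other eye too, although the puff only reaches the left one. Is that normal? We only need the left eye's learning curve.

Yes, that's normal. Mice trained with a puff to one eye commonly develop a conditioned response in the other eyelid too, usually a smaller one, because eyelid control is partly bilateral. It doesn't compromise your left eye's learning curve.

Carry on scoring the left eye as usual, normalized to its own full closure, with the same response criterion across sessions. There's no need to record the right eye, subtract its movement or change the puff.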